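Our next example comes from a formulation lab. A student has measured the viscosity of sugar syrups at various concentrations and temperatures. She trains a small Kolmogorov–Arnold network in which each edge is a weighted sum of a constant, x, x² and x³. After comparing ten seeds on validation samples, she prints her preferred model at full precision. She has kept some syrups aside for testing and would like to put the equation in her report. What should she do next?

She should test that equation once and report it with its coefficients, input scaling and variation across seeds. You may remember that turning pykan's splines into elementary functions can produce very different equations from identical runs. Had she done that, we would ask for repeats within each of several seeds and a measure of agreement between equation and network. But look at her edges. They are already powers of x, and printing them makes no new choices. Her equation is her network, so ordinary model validation is enough.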